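Dear student,

Proteinase K added to whole bacteria is supposed to digest only what they display outside. But an awkward engineered protein can apparently make the envelope leak, so internal protein is eaten too and display is overestimated. The customary anchored control may survive, possibly because the enzyme reaches it less easily.

Purifiers of the bacterial complex formate hydrogenlyase have a related difficulty. An oxygen-free atmosphere containing hydrogen preserves hydrogenase activity, yet a loosely bound subunit is almost entirely lost, possibly because hydrogen weakens its hold. In both cases something robust looks fine while something vulnerable disappears.

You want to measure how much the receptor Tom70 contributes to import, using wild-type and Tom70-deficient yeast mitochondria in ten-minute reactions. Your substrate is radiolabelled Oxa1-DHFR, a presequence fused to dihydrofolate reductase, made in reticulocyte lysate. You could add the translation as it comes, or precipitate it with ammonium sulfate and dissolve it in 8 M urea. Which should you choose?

Your second option exposes a whole assembly to a treatment aimed at one part, and the weakest contacts usually fail first. The labelled chain is your robust survivor, and will look normal on a gel. The vulnerable component is the lysate's TOMM34, which binds Oxa1's strong presequence and promotes import partly through Tom70. Precipitation and urea reduce this precursor's import, probably by removing such factors. I suspect they would also narrow the gap between your strains, making Tom70 seem less important than it is.

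Take the first option, and keep the precursor in undiluted lysate. Prewarm 50 µg of each mitochondrial preparation for ten minutes at 30°C with 2 mM ATP and 2 mM NADH. Add lysate last, to 1%, and mix immediately. Compare protease-protected mature protein, with controls lacking membrane potential. A denatured portion tested on both strains would settle my suspicion, but reserve routine denaturation for substrates shown to benefit.

Yours,
Your mentor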